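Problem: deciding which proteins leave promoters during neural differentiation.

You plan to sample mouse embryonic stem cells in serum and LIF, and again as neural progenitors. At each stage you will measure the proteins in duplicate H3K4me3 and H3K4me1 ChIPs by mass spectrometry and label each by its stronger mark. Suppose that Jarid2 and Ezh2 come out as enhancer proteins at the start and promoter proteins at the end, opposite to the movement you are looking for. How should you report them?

Flag Jarid2, Ezh2 and all other Polycomb subunits, and check their locations against ChIP-seq before reporting any movement. In the stem cells, promoter-bound PRC2 scores a little higher with H3K4me1 and so receives a false enhancer label. A change of label can therefore appear without any move from enhancers. It has not been established whether the error persists after differentiation, so examine each stage separately.

1. Calculate H3K4me3/H3K4me1 for every protein in each replicate.
2. Compare PRC2 with Polr2a and an enhancer binder. Use Esrrb in the stem cells and a factor known to occupy enhancers in the progenitors. If the references resemble each other, fix the pulldowns first.
3. Where PRC2 strongly prefers H3K4me3, accept the promoter label.
4. Where it is nearly level or prefers H3K4me1, use ChIP-seq from that stage. Without such data, withhold the enhancer label, even if both subunits agree.
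5. Mark other near ties as ambiguous unless ChIP-seq resolves them.

Report relocation only when the calls at both stages are secure and they differ.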